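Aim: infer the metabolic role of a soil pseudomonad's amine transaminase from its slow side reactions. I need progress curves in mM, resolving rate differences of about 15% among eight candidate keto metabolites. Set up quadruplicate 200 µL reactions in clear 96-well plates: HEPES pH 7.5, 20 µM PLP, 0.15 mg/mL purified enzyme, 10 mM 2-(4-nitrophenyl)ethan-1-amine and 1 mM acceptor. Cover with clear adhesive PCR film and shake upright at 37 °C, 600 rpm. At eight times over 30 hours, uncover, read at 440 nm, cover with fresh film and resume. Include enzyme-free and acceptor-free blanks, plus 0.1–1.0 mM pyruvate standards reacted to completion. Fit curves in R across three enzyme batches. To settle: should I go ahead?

What happens to the donor after it gives up its amino group decides what this plate measures. It becomes 4-nitrophenylacetaldehyde, which condenses with remaining amine and tautomerizes to a red, poorly soluble product. That precipitate is useful for spotting activity, but here it has up to 30 hours to aggregate, settle or stick to the walls. Shaking may gather it into clumps, and any that reaches the film is discarded at the next reading.

The signal at 440 nm therefore reflects absorption, scattering and where particles happen to lie in the beam. It could flatten or fall while turnover continues. Would the pyruvate standards correct for this? I doubt it, because a quickly completed reaction probably produces different particles from a slow one, and they age for different periods. The blanks account for background color, but cannot calibrate a solid they barely form. The resulting bias could repeat across enzyme batches and plausibly exceed 15%.

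I am less worried about donor depletion, since converting 1 mM acceptor consumes roughly 2 mM of the 10 mM amine, including the trapping step. Sealing should limit evaporation, and added PLP should help sustain the enzyme. The acceptors themselves also spend 30 hours in warm buffer. Oxaloacetate, if included, would partly decarboxylate to pyruvate and give misleading activity, which a color common to all acceptors could not reveal. Dissolving the pigment in solvent might improve the optics, but would still assume that a reactive aldehyde gives a constant pigment yield over many hours.

I would change the readout before going ahead: quench a separate reaction at each time point and quantify each acceptor's amino product by HPLC or LC-MS against authentic standards. That gives concentrations directly and identifies what was formed. I am quite confident that precipitation puts the planned millimolar curves and 15% comparisons at serious risk.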